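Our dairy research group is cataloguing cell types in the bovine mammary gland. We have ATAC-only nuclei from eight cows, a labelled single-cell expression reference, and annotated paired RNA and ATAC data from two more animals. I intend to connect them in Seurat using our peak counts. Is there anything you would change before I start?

I would switch the input to gene activity. Peaks are mostly undetected per nucleus, and pooling them can reduce mislabelling, probably because lower noise outweighs losing distal enhancers. Count fragments across genes plus 2 kb upstream, treating both ATAC datasets identically, including normalization. Keep the paired animals as your bridge, calculate their ATAC reduction from this matrix, and project the other cows into it for label transfer. The benefit is unconfirmed in cattle, so predict each paired animal's labels from ATAC through the other, comparing average per-type error against peaks.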